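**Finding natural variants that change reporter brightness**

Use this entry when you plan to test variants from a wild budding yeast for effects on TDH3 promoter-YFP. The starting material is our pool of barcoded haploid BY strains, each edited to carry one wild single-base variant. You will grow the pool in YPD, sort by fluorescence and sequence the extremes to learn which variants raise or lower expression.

Each strain carries just one variant, so there are no linked differences to separate. In crosses between divergent yeasts, three meioses find considerably more expression loci than one, a gain that varies by lab and is checked against one-meiosis progeny. This pool needs no crossing.

1. Gate on size and correct fluorescence for it, because larger cells are brighter.
2. Collect both 5% tails, because variants affecting expression accumulate there.
3. Sequence the barcodes and rank variants by bright-versus-dim enrichment, because each barcode identifies a single change.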